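What does a plaque actually prove? From my reading, only that a phage multiplied enough to clear a patch of bacteria. A defense gene can reduce the yield considerably and leave plaque numbers untouched, probably because fewer offspring still do the job. Any test that asks merely for "enough" can hide a shortfall.

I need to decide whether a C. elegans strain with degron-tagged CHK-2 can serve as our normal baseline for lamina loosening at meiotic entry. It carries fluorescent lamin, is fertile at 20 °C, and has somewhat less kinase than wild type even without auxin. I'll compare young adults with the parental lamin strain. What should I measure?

I'd be certifying a reduced supply as normal, which an easily met endpoint would do too readily. Lamin washing out in detergent could be my plaque: the remaining kinase might manage it, and I'd build later experiments on a defective baseline.

Extraction can overlook partial failures, since a two-site lamin mutant passes it while showing little of the normal meiotic decline in rim-to-interior ratio. So alongside extraction I'll measure that ratio in unextracted gonads, from background-subtracted equatorial confocal planes. Each gonad's transition-zone average gets divided by its mitotic average. The parent should score below 1, and I'll accept the degron strain only if it matches closely on both assays.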